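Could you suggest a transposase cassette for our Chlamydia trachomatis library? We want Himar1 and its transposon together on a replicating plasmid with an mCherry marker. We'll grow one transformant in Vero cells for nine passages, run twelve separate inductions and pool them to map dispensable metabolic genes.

Your cassette must stay harmless through lengthy growth, and measures that nominally abolish an activity often spare some. Biochemists meet this with periodate-treated "sugar-free" proteins, which can still bind a sugar receptor, possibly through resistant inner sugars.

For you, repression is the incomplete treatment and background transposase is what persists. Occasional early jumps can ruin plasmids or kill cells, so the line may dwindle before you have a library. This is probably why hyperactive C9 fares badly in Chlamydia, although it works with brief expansion in some other hosts.

Take the most active variant that stays stable for all nine passages. I'd begin with the intermediate enzyme E137K, regulated by a tet promoter and a theophylline riboswitch together, since that persists and still transposes in Chlamydia. Compare its growth with an empty-vector line throughout.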